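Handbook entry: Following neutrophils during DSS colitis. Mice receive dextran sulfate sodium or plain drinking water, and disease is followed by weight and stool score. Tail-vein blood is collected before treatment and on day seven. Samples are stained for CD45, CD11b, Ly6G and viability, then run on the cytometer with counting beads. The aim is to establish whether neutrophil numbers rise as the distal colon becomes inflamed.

1. Confirm the specimen before choosing the gate. In mouse colon tissue, distal colonocytes express Ly6G even without inflammation, so identifying neutrophils there requires an independent marker and epithelial exclusion. These samples are blood, which contains no colonic epithelium. Use the standard Ly6G gate.
2. Select live, single, CD45-positive cells, because dead cells bind antibody nonspecifically and aggregates distort counts.
3. Count CD11b-positive, Ly6G-positive events as neutrophils. Set the boundary with a fluorescence-minus-one control, which accounts for spread from other channels.
4. Calculate neutrophils per microlitre as (neutrophil events ÷ bead events) × (beads added ÷ microlitres of blood stained). Absolute counts matter because percentages also move when other leukocytes change.
5. Calculate each mouse's change from its first sample and compare those changes between groups, since the animal is the unit being followed.
6. Report the result as circulating neutrophils, because that is the compartment sampled. The existing panel answers this question and needs no additional marker.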